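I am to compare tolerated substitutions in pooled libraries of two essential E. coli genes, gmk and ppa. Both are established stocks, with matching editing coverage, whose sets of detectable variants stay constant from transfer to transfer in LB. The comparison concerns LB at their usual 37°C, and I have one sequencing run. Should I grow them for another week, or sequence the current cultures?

Uneven editing would be the usual worry, but coverage matches. What gives me pause is treating presence as proof of function, since an early sign overcounts whenever failure can still follow. Malaria cysts in a mosquito's gut overstate its infectiousness in the heat, because many infections never reach the salivary glands.

In freshly edited libraries, defective variants linger and fade at gene-specific rates, inflating tolerance unevenly. Those libraries need about 15 further generations, until all have stopped losing variants.

But that bias requires variants still on their way out, and my stocks are already constant in the very conditions I care about. Another week would add little. I'll sequence the current cultures at comparable depth, and divide the substitutions detected by the number designed.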